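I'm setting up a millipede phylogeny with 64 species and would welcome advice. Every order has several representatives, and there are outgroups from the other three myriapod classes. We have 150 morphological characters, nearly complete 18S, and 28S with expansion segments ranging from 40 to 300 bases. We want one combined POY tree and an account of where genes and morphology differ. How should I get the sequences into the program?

Sparse sampling is the familiar objection to a deep phylogeny, but your coverage of orders and outgroups answers it reasonably well.

The more consequential choice is how much to leave undecided when the datasets meet. If the matching of observations is chosen by the same score as the final answer, matches that suit the other evidence are rewarded, and disagreements fade.

Your length differences allow many ways of matching nucleotides. Given whole fragments, POY can pick those that fit morphology, even with all costs equal, erasing the differences you want to describe. It may also unite unrelated species whose segments are similarly long.

Let secondary structure fix every position it can, and give POY freedom only over the remainder. Fit sequences to templates within each order, then across orders. Use Mfold or RNAalifold for unclear regions, and look for compensatory substitutions to confirm stems. The confident regions, usually most sites, go in with the prealigned option, equal costs and gaps as a fifth state.

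Load the ambiguous regions individually and unaligned. In the expansion segments, put alternative structures and insertions in different helices into separate fragments, so that unrelated bases cannot be matched. Code each helix's presence or absence as one character, and drop the nucleotides of novel helices that have no equivalent. Add morphology at weight one. For your account of conflict, also run the fixed sites, the full molecular data and morphology separately.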